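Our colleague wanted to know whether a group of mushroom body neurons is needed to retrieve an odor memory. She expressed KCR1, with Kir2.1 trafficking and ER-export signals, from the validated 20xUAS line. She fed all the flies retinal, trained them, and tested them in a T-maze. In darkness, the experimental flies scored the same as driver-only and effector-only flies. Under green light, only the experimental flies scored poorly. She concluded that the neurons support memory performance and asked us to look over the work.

Her reading is sound, and she can keep this line.

A strongly expressed inhibitory opsin with trafficking and export signals sometimes disturbs behavior before it is activated. The comparison between light and darkness then starts from a depressed baseline and understates what the neurons do. This can happen with the bistable anion channel Aion at 20xUAS, which is why that construct is best started at 5xUAS. The sign would be unlit, retinal-fed animals that differ from their genetic controls, and the response would be to exclude stray light and then lower expression.

Here, the unlit flies remember as well as both controls. She also used the appropriate starting point for the potassium channel KCR1. Rebuilding it at 5xUAS would exchange a validated line for an untested one that might silence too weakly.

She should proceed with the usual analysis, estimating the light-induced change in the experimental flies relative to the change in controls, with a confidence interval. The customary odor acuity and locomotion checks under green light will show whether she can attribute the effect to retrieval.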